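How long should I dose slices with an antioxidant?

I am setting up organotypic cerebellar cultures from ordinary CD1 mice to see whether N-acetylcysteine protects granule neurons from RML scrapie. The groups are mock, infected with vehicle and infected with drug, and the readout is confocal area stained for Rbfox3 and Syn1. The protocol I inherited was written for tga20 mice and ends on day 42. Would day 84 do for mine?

Best answer: Keep dosing to day 168, and put most replicates on days 140 and 168. Good slices can survive that long. Without tga20's extra prion protein, disease can unfold about as slowly as in the animal. Prion load levels off near day 77, yet expect another two months before staining measurably falls. On day 84, even an excellent drug could look useless. Judge protection only once infected vehicle slices fall below age-matched mocks. The evidence for these dates is thin, so include a few earlier harvests to check your own onset.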